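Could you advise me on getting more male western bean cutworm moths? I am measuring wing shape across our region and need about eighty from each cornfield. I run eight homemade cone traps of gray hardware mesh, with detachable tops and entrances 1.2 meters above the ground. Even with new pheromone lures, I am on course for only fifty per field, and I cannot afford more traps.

I would try making the traps brighter. Corn earworm males seem to locate traps by contrast with vegetation as well as by smell, so gray mesh underperforms even with good lures. White covering raises their catch by anywhere from a modest margin to severalfold, but your species needs its own test.

Wrap four cones and their tops in white cheesecloth, leaving the openings free. Yellow is another candidate. Pair each with a bare trap carrying the same lure, and switch places daily. Divide each count by that night's pair total. Convert the rest if wrapping consistently wins.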